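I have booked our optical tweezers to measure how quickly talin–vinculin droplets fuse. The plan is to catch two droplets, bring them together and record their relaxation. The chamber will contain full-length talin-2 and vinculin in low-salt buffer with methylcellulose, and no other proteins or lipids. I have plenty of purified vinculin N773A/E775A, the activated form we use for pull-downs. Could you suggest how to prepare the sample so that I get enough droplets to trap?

Your chamber contains nothing that opens talin, and your vinculin is only partly released. Two contacts hold its head to its tail, and N773A/E775A weakens just one. That can suffice for pull-downs, but expect essentially nothing to trap.

Before using the booking, add K944Q, R945Q and K1061Q to your full-length construct, keeping both existing substitutions. This disrupts the second contact so that vinculin can engage closed talin and link it into a network. The talin-binding D1 fragment is no shortcut, because it gives no droplets.

Premix the fivefold mutant with dimerisation-competent talin-2, then dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, accounting for salt from the stocks. Try equimolar concentrations from 1 to 6 µM, image after an hour at room temperature, and choose by total droplet volume. Adding A50I to the mutant blocks talin binding and should abolish droplets.

Trap droplets at matched ages, since they become less dynamic as they mature. The requirement is established only for low-salt, crowded conditions, so compare both mutants if you change buffer.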